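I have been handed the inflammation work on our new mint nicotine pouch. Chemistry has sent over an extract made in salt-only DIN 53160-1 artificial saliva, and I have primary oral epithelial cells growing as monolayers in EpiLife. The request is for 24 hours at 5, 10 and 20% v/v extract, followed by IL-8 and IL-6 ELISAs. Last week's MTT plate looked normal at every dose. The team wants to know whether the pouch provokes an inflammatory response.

Ordinarily I would compare each dose with plain medium, but then saliva rises in step with product. Even protein-free saliva at these percentages can push IL-8 up as much as roughly 15-fold in such cells while MTT stays normal. I could get a convincing dose curve without any pouch.

So my first plate gets blank saliva at 1, 2.5, 5, 10 and 20%, alongside medium alone. I will read both cytokines neat, 1:5 and 1:25, divide blank by medium, and keep the highest percentage inside a tolerance fixed beforehand from control variability.

What if nothing passes? Adding mucin and enzymes is no escape, since complete saliva can raise epithelial IL-8 while lowering IL-6. I would request an extract in medium, or pilot full-thickness tissue, where IL-8 seems much less affected.

Then every dose gets identical total saliva. I will report extract divided by matched blank, absolute concentrations and the vehicle effect. The evidence on magnitude is thin, so I need other donors, plus a known inflammatory stimulus to show that cells in this vehicle still respond.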